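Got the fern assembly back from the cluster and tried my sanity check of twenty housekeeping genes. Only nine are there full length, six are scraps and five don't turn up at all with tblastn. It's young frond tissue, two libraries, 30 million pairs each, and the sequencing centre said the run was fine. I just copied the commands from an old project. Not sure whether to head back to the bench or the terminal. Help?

Go to the terminal first. Sixty million pairs from young fronds should recover nearly all housekeeping genes at full length, and the copied commands are the main suspect.

The quickest test is to search a few million raw reads against your twenty proteins with DIAMOND blastx, then repeat with the trimmed reads. If the missing genes have plenty of raw hits, the bench work is fine, and you'll see whether they were lost during trimming or afterwards. Run BUSCO in transcriptome mode with viridiplantae too, hoping for roughly 90% complete.

These are the causes I'd check, likeliest first:

- The assembly settings may not suit these reads. A k-mer too long for the read length, a high coverage cutoff, or the wrong insert size or strandedness can break up genes. Confirm that both libraries went in, correctly paired, and that you used a transcriptome assembler.
- The old trimming settings may be discarding good data or leaving adapters. Compare FastQC reports and read counts before and after. For Trinity or rnaSPAdes, you should keep around 90% with fastp, using adapter detection, gentle quality trimming and a minimum length of 50. If your commands use SOAPdenovo-Trans, gentle trimming can itself lose many genes, probably because leftover errors break up its graph. Give it Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if a quarter of the reads go, and see whether your genes return.
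- The check itself may mislead you. Use plant protein queries at an E-value of 1e-5 against the unfiltered assembly, and confirm in the log that the job finished.
- The libraries may be mostly rRNA, contaminants or degraded RNA, even though the run was fine. SortMeRNA will measure the rRNA, and coverage piled up at the 3′ ends of your nine good genes suggests degradation.

Unless the reads look bad, write fresh commands and assemble both libraries together with rnaSPAdes or Trinity on default settings. Try both if genes stay fragmented, since ferns are often polyploid and similar gene copies trouble assemblers differently.

I'd only return to the bench if useful reads are scarce or badly biased. In that case, use a CTAB extraction and check RNA integrity before making poly(A) libraries.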